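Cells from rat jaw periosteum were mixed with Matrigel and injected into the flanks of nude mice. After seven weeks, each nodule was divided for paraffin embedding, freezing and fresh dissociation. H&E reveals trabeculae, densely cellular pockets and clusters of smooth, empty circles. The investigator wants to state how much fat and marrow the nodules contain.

Consider how an empty circle reaches the slide. An adipocyte loses its droplet to processing solvents. A pocket of unresorbed gel can also appear blank. Thus, after excluding vessels and tears:

Clear area = adipocyte area + non-adipocytic area.

H&E supplies only the sum, and the first term could be zero. Separating the terms requires properties that gel lacks. A fat droplet has a perilipin coat, which survives in paraffin, and neutral lipid, which survives freezing. It follows that you should stain for perilipin and apply Oil Red O to the frozen portion, with identically handled fat proving that both stains work. Where lipid staining agrees, calculate:

Fat fraction = area of perilipin-rimmed vacuoles / graft area examined.

Spaces negative for both are probably gel, though neither stain identifies gel directly.

Cellular pockets likewise have two possible sources, blood formation and inflammation. Blood formation predicts precursors of several lineages, megakaryocytes and sinusoids resembling native marrow, plus lineage-negative, Sca-1-positive, c-Kit-positive cells by flow. Confirm these before measuring the pockets as marrow-like tissue.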